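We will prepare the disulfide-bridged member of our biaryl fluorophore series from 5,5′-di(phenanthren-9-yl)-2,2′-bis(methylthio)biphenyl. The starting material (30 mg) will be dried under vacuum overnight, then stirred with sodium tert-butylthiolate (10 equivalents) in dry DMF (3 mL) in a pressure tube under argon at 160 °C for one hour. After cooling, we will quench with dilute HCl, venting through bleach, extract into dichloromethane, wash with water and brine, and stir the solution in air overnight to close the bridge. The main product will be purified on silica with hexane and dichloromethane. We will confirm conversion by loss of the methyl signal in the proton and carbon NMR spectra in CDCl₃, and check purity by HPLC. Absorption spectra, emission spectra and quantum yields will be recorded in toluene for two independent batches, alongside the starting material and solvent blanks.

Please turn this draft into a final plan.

Your route assumes that both methyl groups come off before anything else happens, but the intermediate has another option. After the first demethylation, an aryl thiolate sits beside the carbon bearing the remaining methylthio group on the other ring. At 160 °C in DMF, it could attack that carbon, expel methanethiolate and close a five-membered ring, giving the dibenzothiophene. The ring is unactivated, but the attack is intramolecular and the product is aromatic. I cannot predict the ratio, though I think this could well be your main product.

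None of your checks would reliably expose it. The dibenzothiophene is also symmetrical, has no methyl signals, and could give one clean HPLC peak and reproducible fluorescence. Both batches would then agree on the photophysics of the wrong compound.

The other risks are smaller. Incomplete demethylation would show in the NMR spectra. Air oxidation may be slow in dichloromethane after an acid quench, but leftover thiol should reveal itself through its SH signal and chromatography. Mixed disulfides with residual tert-butylthiol would show an obvious tert-butyl singlet. Sulfur loss is the outcome that would pass as success, and longer stirring in air could not reverse it.

Before committing either batch, run the sequence on about 5 mg and obtain a high-resolution mass spectrum of the purified main product, using APCI or APPI. The disulfide, C₄₀H₂₄S₂, has a monoisotopic mass of 568.132, against 536.160 for the dibenzothiophene, C₄₀H₂₄S, with protonated ions 1.007 higher. Keep the source gentle, since a real disulfide can shed sulfur during ionization. Proceed to the two batches and optical measurements only if the product retains both sulfurs. If it has just one, drop the hot thiolate step and rebuild the precursor with sulfur protecting groups that come off near room temperature, such as 2-cyanoethyl.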